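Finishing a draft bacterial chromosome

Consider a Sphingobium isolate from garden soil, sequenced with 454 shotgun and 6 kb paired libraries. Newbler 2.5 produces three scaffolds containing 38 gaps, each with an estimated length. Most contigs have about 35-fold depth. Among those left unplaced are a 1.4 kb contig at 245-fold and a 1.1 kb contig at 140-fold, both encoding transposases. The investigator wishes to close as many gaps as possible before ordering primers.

Dividing contig depth by single-copy depth gives approximate copy number, here seven and four. Each of these contigs pools reads from several loci, and its ends may run on into the DNA beside just one copy. At that locus it overlaps the flank perfectly. At the others, the alignment stops short of its tip.

Requiring end-to-end overlaps therefore rejects true bridges, while merging without trimming imports DNA from another locus. Simple concatenation also duplicates the overlaps, which can reach hundreds of bases. Proceed as follows.

1. Search the 1,000 bases on each side of a gap against all contigs, using BLASTN on both strands. Begin with identity above 95% and an E-value below 1e-10 within the aligned segment. These are working values.

2. Accept correctly oriented hits that extend into the gap, including those with an unaligned repeat tip. There is no established limit on tip length, so inspect the alignment and see whether the tip matches another gap's flank.

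3. Search onward from each added contig until the sides meet, reusing repeats as needed.

4. Align the path and trim disagreeing repeat tips, keeping the unique flank's sequence. Only then build the consensus, counting each overlap once.

5. Where the flanks also join directly, test the insertion first. A target-site duplication can create a false direct join that survives read mapping.

6. Compare the added length with the gap estimate. If it is one repeat short, join two copies with 50 Ns and seek correctly spaced spanning pairs, which show that a tandem exists somewhere. If it is too long, seek clipped reads supporting an empty site.

7. Retain similar alternative contigs with partial depth as possible strain variants.

8. Remap the pairs, revisit joins below about fivefold depth, and polish repeat interiors with long-insert pairs anchored in unique sequence.

Unsequenced regions cannot be filled this way, and ribosomal operons and long arrays of short repeats may still need PCR.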